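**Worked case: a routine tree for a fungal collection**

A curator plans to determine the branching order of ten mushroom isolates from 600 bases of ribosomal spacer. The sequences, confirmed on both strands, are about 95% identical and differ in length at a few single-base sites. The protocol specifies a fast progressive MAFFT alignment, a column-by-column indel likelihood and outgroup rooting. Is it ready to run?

Consider where the evidence comes from. A sequencer never observes a gap. Software places it, and this protocol then treats the placement as a record of evolution. Any analysis that promotes an estimate to a fact risks explaining the estimator's quirks as though nature had produced them.

The relevant quirk of many progressive aligners is to use too few columns, so that bases of separate origin appear as substitutions. The indel model cannot separate them again, and must fit a false history. If MAFFT does this here, the curator could group the wrong isolates through the very option meant to improve the tree.

Similarity cannot certify the protocol. With ClustalW, modeling indels may keep a narrow topological lead near 96% identity, yet fall slightly behind treating gaps as missing near 94%. Its lead on a score including branch lengths can outlast that reversal. These expectations rest on small simulated trees, so for MAFFT they are grounds for a check.

Before adopting the protocol, simulate ten-taxon families, remove their gaps and realign with the curator's settings, tuning the simulation until realigned identity and gap content resemble the spacer's. Score both gap treatments for correct topologies on the true and realigned versions, and bootstrap over simulated trees. Retain the indel model if it clearly leads after realignment, and otherwise treat gaps as missing.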